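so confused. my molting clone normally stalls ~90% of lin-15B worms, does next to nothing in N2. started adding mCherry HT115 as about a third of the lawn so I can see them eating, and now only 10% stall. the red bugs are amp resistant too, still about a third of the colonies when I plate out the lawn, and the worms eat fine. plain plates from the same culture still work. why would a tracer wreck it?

Most likely the tracer is diluting a clone that only just works. Doing almost nothing in N2 suggests it barely reaches the knockdown needed to stall a molt, even in lin-15B. Near that threshold, losing a third of the dose can lose most of the phenotype. Your checks already argue against takeover, poor feeding and a bad culture.

The possibilities, in order, are:

1. It is simple dilution, in which case any second bacterium will do the same. Cut the tracer to 2 to 5%, which may still be visible.
2. The tracer makes competing dsRNA. If mCherry sits between two T7 promoters, as in L4440, you are doing double RNAi, and this becomes my top suspect. Check the map, and switch to a plasmid with a single non-T7 promoter if so.
3. The mixed lawn makes less dsRNA per cell, perhaps because mixing changed the growth or induction conditions. Colony counts wouldn't show that. Induce the molting clone separately with 1 mM IPTG for three to four hours, then concentrate and mix just before seeding.

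One experiment should sort this out. From the same culture, seed the clone neat and with 5%, 15% and 33% of either red cells or empty-vector HT115, matched by OD. Add a separately induced 33% red mix, and score about 50 lin-15B worms on duplicate plates, all at your usual temperature.

If vector hurts as much as red, it's dilution. If red is clearly worse, suspect its plasmid. If separate induction restores stalling, you have a fix, although it could simply be raising the dose.

If even 5% costs too much, keep the lawn pure and add a few 0.5 µm red fluorescent beads, or move a sample of worms onto red bacteria for 15 minutes. Worms normally stop pumping during each molt, so an empty gut then doesn't by itself mean a feeding defect.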